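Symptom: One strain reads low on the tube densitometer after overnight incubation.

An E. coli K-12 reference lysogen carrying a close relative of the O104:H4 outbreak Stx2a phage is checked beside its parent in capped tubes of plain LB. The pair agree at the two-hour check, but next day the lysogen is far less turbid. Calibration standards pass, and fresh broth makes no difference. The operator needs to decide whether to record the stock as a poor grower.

Suspect spontaneous prophage induction. Such lysogens can grow normally, then crash early in stationary phase to roughly 10-30% of the parent's final OD. Two readings miss the peak.

Read throughout 24 hours and calculate 1 − final/peak. In each medium, compare final whole culture with exponential starter by qPCR. The copy increase is 2^(−ΔΔCt), where ΔΔCt is the final-minus-starter change in Ct(phage) − Ct(chromosome). Falling turbidity with a large increase supports lysis.

Evidence is limited, so verify this under your tubes' aeration. Other Stx2a phages differ, and uninduced 933W lysogens may release none detectable.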